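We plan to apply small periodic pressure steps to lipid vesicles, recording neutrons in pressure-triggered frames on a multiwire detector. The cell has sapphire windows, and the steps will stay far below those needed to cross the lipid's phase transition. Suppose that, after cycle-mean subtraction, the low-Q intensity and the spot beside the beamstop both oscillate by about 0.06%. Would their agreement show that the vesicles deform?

A phase transition would be the usual rival explanation, but your steps won't reach it. The weakness is that both observations come through one instrument, timed by the stimulus. A recurring error in that instrument can appear in both places and survive mean subtraction, so their agreement isn't independent confirmation.

Here, detector modulation in the bright spot could also produce the low-Q oscillation. You could then report deformation in vesicles that never changed shape.

In polarization-reversal measurements, multiwire pixels can cycle by about 0.07%, with successive rows shifted in phase, probably by the readout. This resembles a transmission change and propagates along the illuminated wires. I can only suspect it on your instrument, so map the phase across bright pixels and look for regular row steps. Compare rows crossing the spot with strips avoiding it, which should agree for isotropic scattering. Don't normalize by the spot. Run buffer to comparable statistics with identical pressure steps, trigger, frames, geometry and beamstop, subtract its time-dependent part from the sample's, and test your deformation model only against what remains.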